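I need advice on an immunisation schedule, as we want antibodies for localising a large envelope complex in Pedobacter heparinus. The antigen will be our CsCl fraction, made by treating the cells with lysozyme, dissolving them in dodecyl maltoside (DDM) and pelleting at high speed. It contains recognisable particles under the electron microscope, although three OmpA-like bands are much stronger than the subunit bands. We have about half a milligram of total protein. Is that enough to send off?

Hold the shipment, because the serum could largely recognise those OmpA-like proteins. They probably copurify on wall fragments left by digesting intact cells. Make fresh antigen, starting with detergent lysis, clarification and high-speed pelleting. Treat the resuspended pellet with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C, in Tris containing 500 mM NaCl, 1% DDM and protease inhibitors. Spin it down again to discard the released proteins, then run your gradient. This approach has only qualitative support, so check against your old order that subunits now dominate.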